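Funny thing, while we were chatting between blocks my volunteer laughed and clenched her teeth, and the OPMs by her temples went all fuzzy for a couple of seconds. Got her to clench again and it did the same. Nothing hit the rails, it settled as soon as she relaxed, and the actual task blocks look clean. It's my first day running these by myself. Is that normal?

Yes, that's completely normal. You were seeing the temporalis, the jaw muscle that sits right under the sensors at the temples. When it contracts, its electrical activity produces magnetic fields that are often much larger than the brain's, and they look like fuzz because they cover a broad range of frequencies, mostly above about 20 Hz. Asking her to clench again was exactly the right check. Since nothing saturated, it settled straight away and the task blocks are clean, there's nothing to fix or repeat.

Before each block, just remind her to let her jaw go loose, with her teeth slightly apart, and give the traces a few seconds to settle after chatting. If the odd burst does land in a task block, mark that stretch and drop the affected trials, since muscle activity overlaps the beta and gamma bands and won't filter out cleanly.

If you were recording during the clench, note the time and keep it as a handy example for spotting muscle artefact when you clean the data.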